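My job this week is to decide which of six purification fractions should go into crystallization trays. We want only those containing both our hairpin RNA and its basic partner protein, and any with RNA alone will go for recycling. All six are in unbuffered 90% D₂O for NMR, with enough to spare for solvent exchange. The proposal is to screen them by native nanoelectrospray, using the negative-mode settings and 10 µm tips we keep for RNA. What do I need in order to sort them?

Above all, I must look for the protein in H₂O or in positive mode before rejecting any fraction. When unbuffered samples are sprayed from wide tips in negative mode, 90% D₂O erases a small basic protein's signal and leaves hairpin RNA easy to see. The proposed screen could label all six "RNA only" and send our best material for recycling.

First, I'll run each fraction in positive mode and note where the protein appears. That tells me it is present, though I won't read a protein-to-RNA ratio from the peak heights.

Second, before interpreting any gap in a negative-mode spectrum, I'll prepare a pair of aliquots, one exchanged into H₂O and one in 90% D₂O. Both will be unbuffered, with the same concentration, tip size and settings. I'll compare the protein's signal-to-noise, allowing for the wider isotope envelope that partial deuteration produces. For scale, that widening can cost a small protein about half at 25% D₂O. A loss far beyond broadening, such as a strong peak disappearing, means the solvent is biasing the screen.

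Third, if we need negative protein ions from the D₂O fractions themselves, I'll change to tips of about 1 µm. These give resolved protein peaks in nearly 90% D₂O, with some extra adducts remaining. Ammonium acetate also cuts sodium adducts. In-source activation brings back part of the signal, and 100 V works in 50% D₂O, depending on the instrument, but activation can break a complex apart. These measures work for an isolated protein. Their benefit in mixtures like mine isn't established, so I'd judge each against the H₂O aliquot.

Fourth, I'll use the original wide-tip, negative-mode D₂O run to confirm the RNA, without treating it as a list of everything present.

Every fraction that shows RNA there, and protein in either H₂O or positive mode, goes into the trays.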